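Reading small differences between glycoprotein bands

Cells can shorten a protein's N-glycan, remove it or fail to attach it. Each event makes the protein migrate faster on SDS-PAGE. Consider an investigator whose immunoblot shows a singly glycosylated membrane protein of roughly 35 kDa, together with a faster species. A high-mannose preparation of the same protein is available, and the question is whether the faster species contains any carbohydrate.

Most people would digest the reference with either Endo H or PNGase F and call any matching band sugar-free. However, Endo H leaves a 203 Da GlcNAc that can visibly slow a protein of this size, since mobility depends on more than mass. A match with the PNGase F product is also ambiguous until the gel is shown to resolve that sugar.

Prepare both digests to completion, adding nonionic detergent before PNGase F to counter SDS inhibition. Run them as thin bands in neighboring lanes, with untreated material on the Endo H side and the unknown on the PNGase F side. Look for untreated protein highest, the Endo H product clearly lower, and the PNGase F product just below that.

Only if the digests separate repeatedly does alignment with the lowest band support complete deglycosylation. A slightly higher unknown suggests residual sugar. A shift upon its own PNGase F digestion confirms this, although no shift settles nothing. Support for single-sugar resolution is limited, so test it for each protein.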